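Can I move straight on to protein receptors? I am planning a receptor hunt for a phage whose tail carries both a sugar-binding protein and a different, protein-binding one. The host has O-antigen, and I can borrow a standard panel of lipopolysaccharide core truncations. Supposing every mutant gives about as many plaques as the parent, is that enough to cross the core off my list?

No. Shortening the core below where O-antigen attaches changes two things at once. With Gifsy-1 on Salmonella Typhimurium, the accompanying loss of O-antigen gives access to OmpC, so truncations plaque almost normally despite lacking a sugar that smooth-cell infection strictly requires. Your phage may or may not switch like that, but a few extra strains cost less than a wrong assignment.

The most informative addition is a mutant that lacks a core side branch and still carries O-antigen. In Typhimurium, you get it by deleting waaB in the smooth parent. For another core, check whether a suitable branch exists. Confirm the O-antigen by silver staining and complement the deletion. Main-chain sugars cannot be tested this way.

Also knock out O-antigen synthesis while leaving the core whole. That rough control is the proper comparator for your panel.

Then measure adsorption, including on the sensitive mutants. Add 200 µL of phage at 10^7 PFU/mL to 200 µL of cells at 10^9 CFU/mL and leave for 20 minutes at 37°C. Centrifuge at 12,000 rpm and 4°C for 2 minutes, and compare free phage in the supernatant with a cell-free control. This catches contributions that plating barely registers, though a partial defect does not establish necessity.

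When you get to proteins, delete each in smooth and rough cells alike, and believe a wild-type assignment only if the smooth knockout supports it.

Let the outcomes choose your next move. If the rough control resists, follow up O-antigen. If the branch mutant resists while truncations plaque, do your mapping in smooth cells. If everything plaques but truncations adsorb badly, probe other core sugars by lipopolysaccharide competition on smooth cells. If everything plaques and adsorbs normally, go ahead with protein deletions in wild type and record main-chain dependence as unresolved.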